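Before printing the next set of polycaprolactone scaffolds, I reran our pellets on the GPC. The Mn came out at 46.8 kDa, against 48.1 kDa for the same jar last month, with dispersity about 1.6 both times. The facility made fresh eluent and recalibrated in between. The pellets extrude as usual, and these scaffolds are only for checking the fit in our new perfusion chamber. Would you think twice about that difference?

No, I'd go ahead and print. The difference is under 3%, and GPC Mn commonly moves by 5% or so between sessions, especially with fresh eluent and a new calibration. Even a small change in the baseline or integration limits can shift it that much. The unchanged dispersity and normal extrusion both fit with the polymer being the same, and PCL stored dry at room temperature changes very little in a month. Even a real drop of that size wouldn't affect a fit check.

Use your usual print settings, and record both values with a note about the recalibration. I'd only look again if Mn fell by more than about 10 to 15%, kept falling over successive runs, or the melt became noticeably runnier. If you later need to measure small changes, say for a degradation study, keep some pellets sealed and dry in the freezer and run them in the same session as your samples, so calibration differences cancel out.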